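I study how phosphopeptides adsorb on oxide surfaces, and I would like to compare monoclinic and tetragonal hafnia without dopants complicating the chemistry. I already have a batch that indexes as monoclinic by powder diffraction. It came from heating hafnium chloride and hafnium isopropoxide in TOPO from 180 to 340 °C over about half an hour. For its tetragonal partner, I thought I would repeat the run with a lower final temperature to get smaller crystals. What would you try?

The phase in a diffraction pattern from this reaction depends on how hot the TOPO was when the precursors entered it. During a ramp, nuclei probably form from about 200 °C upward and lengthen into monoclinic rods. Stopping at a lower temperature would leave you inside that same window.

Keep your existing batch, and make its partner by hot addition. Mix 2 mmol of each dry precursor in a glovebox. Separately, take 10 g of degassed TOPO to 340 °C under argon. With fast stirring and an argon counterflow, pour in the whole mixture, using a hood and shield against the flammable, corrosive fumes. Try a two-hour hold, cool to about 80 °C, and wash with acetone. If you want slightly smaller tetragonal crystals, go hotter and add at 390 °C.

Look for nearly round particles by low-dose TEM, and confirm their phase by diffraction. Repeat the diffraction after stripping ligands for your binding assay, because it is not established that the tetragonal phase survives that treatment. Normalize adsorption to surface area, since the two samples will differ in size and shape.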